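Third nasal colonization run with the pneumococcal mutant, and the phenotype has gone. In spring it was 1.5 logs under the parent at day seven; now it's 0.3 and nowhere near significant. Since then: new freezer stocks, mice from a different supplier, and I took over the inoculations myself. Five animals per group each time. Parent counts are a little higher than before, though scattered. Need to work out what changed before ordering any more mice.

My first suspect is the new mutant stock, which could be mixed, mislabelled or carrying a compensatory change. I'd check in this order:

- Streak old and new stocks of both strains. PCR several colonies across the mutation, plus any saved from the last mice, and compare capsule, growth and opacity, since transparent variants colonize better. If they differ, remake stocks from the spring vials, and sequence if unexplained.
- Compare my back-plates and technique with the spring records. A higher dose could mask the defect, while variable delivery would explain the scatter. I should have the previous operator watch me and match volume and anaesthesia, since larger volumes under anaesthesia reach the lungs.
- Check substrain, age and sex. A new supplier also means different flora, but that takes mice to test, so it comes last.

I also need to plot individual counts from all three runs and compare the effects with confidence intervals. With five per group, spring could have overestimated a smaller real defect, and this run may not exclude one.

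If the stocks pass, I'll order from the original supplier and run a 1:1 competition with distinguishable strains, about ten mice, which cancels much of the dosing variation. If the defect returns, I'll repeat single infections sized from the pooled variance. If not, I should treat the spring result as unconfirmed.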